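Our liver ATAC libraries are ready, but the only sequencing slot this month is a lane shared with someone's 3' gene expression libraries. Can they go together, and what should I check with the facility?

They can physically run together, but I'd only share if the facility confirms a read configuration that covers both. If these are 10x libraries, separate runs are the recommended route.

Ask about cycles first. In the order read 1, i7, i5 and read 2, dual-index 10x 3' expression typically uses 28, 10, 10 and 90. Standalone 10x ATAC needs 50, 8, 16 and 50, while multiome ATAC needs a 24-cycle i5. That read carries the cell barcode, so the standard expression recipe would make single-cell ATAC data unusable. A run of 50, 10, 16 (or 24) and 90 covers both, provided the kit has enough cycles. Bulk ATAC is easier, needing only ordinary indexes and ideally paired 50-base reads.

Send the facility both index lists to check for clashes, and confirm that their primers read both Nextera and TruSeq libraries. Ask how much PhiX they'll add and whether they'll demultiplex separately, keeping your i5 read as a FASTQ.

Check your share of reads too, aiming for about 25,000 pairs per nucleus or 50 million per bulk sample. Shorter fragments cluster preferentially, so yields can stray from the pooling ratio. Pool using qPCR and fragment traces, ideally with a shallow test run.

If they can't provide the cycles, wait or outsource. The libraries will keep for months at −20 °C.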